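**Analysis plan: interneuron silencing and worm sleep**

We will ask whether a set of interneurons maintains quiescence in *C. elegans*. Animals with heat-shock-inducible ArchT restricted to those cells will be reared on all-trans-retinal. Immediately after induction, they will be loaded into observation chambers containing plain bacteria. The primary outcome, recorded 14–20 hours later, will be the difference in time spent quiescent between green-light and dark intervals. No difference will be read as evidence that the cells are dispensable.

That reading requires working ArchT. With Arch, withdrawing retinal within 3 hours of induction eliminates light-induced paralysis, while continued feeding gives about 90% responders. If this reflects free retinal running out before new protein can bind it, ArchT could fail similarly.

We will therefore split one induced batch into continuous retinal, no retinal and the plain-chamber schedule, about 15 animals each, and score them at 14–20 hours. A null result from plain chambers alone will not count against these neurons. Unless that schedule reproduces a clear effect seen with continuous feeding, all experimental chambers will receive bacteria containing 500 µM retinal.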